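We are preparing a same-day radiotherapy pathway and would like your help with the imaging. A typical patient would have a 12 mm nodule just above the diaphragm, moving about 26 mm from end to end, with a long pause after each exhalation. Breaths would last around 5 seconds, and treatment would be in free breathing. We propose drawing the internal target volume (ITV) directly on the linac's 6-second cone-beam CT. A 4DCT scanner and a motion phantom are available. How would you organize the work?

An ITV drawn straight from that scan could cover the nodule's exhale position and omit much of its remaining path. In lung phantoms with a solid 2 cm sphere, large exhale-weighted motion can collapse the fast-scan envelope to little more than the target, losing about two-thirds of the volume. That is a risk for your patients, though its size and onset in people are not established. Your nodule is smaller, so even 10 mm from center cannot be assumed safe, and you expect 13 mm.

I would proceed as follows.

1. Keep 4DCT in the pathway. Define the ITV there, using the maximum intensity projection (MIP) and reviewing the individual phases near the diaphragm.
2. Verify on the couch with a cone-beam scan of about 60 seconds. This costs a minute and some imaging dose. It can closely recover the MIP volume for regular phantom motion up to 20 mm from center, but you should confirm agreement in each patient.
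3. Before launch, load the phantom with your smallest target and program your largest exhale-weighted motion. Take three fast scans and one slow scan, and register them to the phantom's MIP on its body.
4. Have someone contour them without knowing the motion or scan type. A workable phantom recipe is a −600 HU threshold, followed by manual editing at level −375 HU and width 625 HU. Repeat at a lower threshold.
5. Compare each contour with the known path. If it takes the lower threshold to recover the path, revise and validate your contouring. If only the slow scan recovers it, step the amplitude down and test again.

Use your clinical reconstruction settings for these checks, since metal artifact reduction can bring on the collapse at smaller amplitudes. Do not rely on another reconstruction algorithm to prevent it.

Launch with a 4DCT-defined ITV and slow-scan verification, and make it a rule that nobody reduces the volume on a fast scan alone.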